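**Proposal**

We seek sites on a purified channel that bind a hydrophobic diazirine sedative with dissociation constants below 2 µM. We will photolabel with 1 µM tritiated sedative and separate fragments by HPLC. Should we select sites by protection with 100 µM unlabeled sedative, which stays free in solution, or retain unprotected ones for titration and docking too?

**Review**

A pass-or-fail screen invites concern, since it loses true cases lacking the tested property, as counting visible organoids loses progenitors with tiny clones. In photolabeling, a real site can resist 100-fold parent ligand, possibly because the analog binds more tightly or sits alongside it. Such sites ordinarily remain unresolved pending saturation, structural and functional evidence.

Here, however, probe and competitor are the same compound. They have equal affinity and compete for every position, even in a pocket holding two molecules. At 100 µM, the sites you seek will be saturated and their radioactive labeling will fall by over 95%. Take the first option: compare fragments with and without competitor, and keep the protected sites.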